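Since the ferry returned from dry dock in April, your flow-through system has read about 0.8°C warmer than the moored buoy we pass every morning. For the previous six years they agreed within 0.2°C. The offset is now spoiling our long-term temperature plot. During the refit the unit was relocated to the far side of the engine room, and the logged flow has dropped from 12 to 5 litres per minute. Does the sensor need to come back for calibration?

Probably not. The water is most likely warming on its way to the sensor. It now has to reach the far side of a hot engine room, and at 5 litres per minute instead of 12 it picks up about 2.4 times as much warming from the same heat input.

To confirm this, measure the water at the intake and at the unit's outlet with one good reference thermometer while under way. If the outlet agrees with our sensor but is about 0.8°C above the intake, the plumbing is responsible. Send the sensor back only if it disagrees with the reference in the same water.

Restore the flow to 12 litres per minute, checking for a clogged strainer, partly closed valve, trapped air or a pump struggling with the longer run. Insulate the pipe and keep it away from hot machinery. If an offset remains, fit a temperature probe at the intake, which is the best permanent solution. Keep using the unit's internal temperature for any salinity calculation.

For your plot, flag everything since April and correct it against the daily buoy comparisons, keeping the raw values. Avoid subtracting a flat 0.8°C unless the offset proves steady, because it will probably vary with flow and with the difference between engine room and sea temperatures.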